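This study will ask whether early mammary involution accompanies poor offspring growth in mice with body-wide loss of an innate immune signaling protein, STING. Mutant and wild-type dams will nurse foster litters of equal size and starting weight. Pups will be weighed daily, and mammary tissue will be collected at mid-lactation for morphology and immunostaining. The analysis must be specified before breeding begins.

The anatomical position of the mammary tissue is unspecified, and it determines the answer. In fostering STING-mutant dams, thoracic #3 undergoes premature involution while the customary inguinal #4 sample shows normal markers. Both will therefore be taken from every animal, and the other three pairs will be inspected.

Involution will be defined as alveolar depletion combined with higher pSTAT3, higher cleaved caspase-3 and lower pSTAT5. Fields will be averaged to give one value per measure, gland and dam. Genotypes will be compared within each position, without pooling positions. For the regional test, we will calculate D = (#3 value) − (#4 value) for each dam and compare D between genotypes. Significance at just one position will not substitute for this test.

Deaths and suckled teats will be recorded, and lost pups replaced. If, as seems likely, regression of #3 helps to slow growth, it should appear before the litters fall behind, so regression confined to #3 will prompt sampling on days 1–2. We will report involution as absent only when both positions are negative and the other pairs appear normal.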